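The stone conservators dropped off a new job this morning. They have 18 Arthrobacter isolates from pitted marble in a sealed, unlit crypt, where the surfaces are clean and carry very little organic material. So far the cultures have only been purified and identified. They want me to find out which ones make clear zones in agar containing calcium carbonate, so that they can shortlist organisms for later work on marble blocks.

A false negative is the costly error here, because that isolate will never reach the marble blocks. That makes me wary of relying on a glucose agar. In Streptomyces from similarly carbon-poor caves, sugar helps clearing on weak nutrient agar but can shut it down on minimal medium. I cannot assume Arthrobacter behaves alike, so the plates must test both possibilities.

First, I will make the main medium without sugar. One litre takes 0.5 g each of L-asparagine and K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃. The report should name asparagine, since growth on an ammonium salt could itself acidify the agar.

Second, I will pour its twin with 5 g/l glucose. This pair is the part I cannot cut.

Third, given spare dishes, I will include hundredfold diluted nutrient agar carrying 2.5 g/l CaCO₃, both plain and with 2 g/l glucose. If only one fits, I will keep the glucose version.

Fourth, each isolate goes on each medium for four weeks at 28°C, with sterile plates for comparison. I will note growth apart from halos, particularly as this base may not suit every Arthrobacter.

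Fifth, I will calculate the share clearing each agar and the share clearing any, which is a minimum estimate. Within the minimal pair, more isolates clearing only without sugar than only with it would point to suppression in this collection.

Could a quick glucose indicator test thin the list beforehand? No, because acidifying an indicator medium does not reliably predict a halo. Nor will I reject a thriving colony on glucose before reading its sugar-free partner.

Anything that clears goes on the shortlist, with a warning that this does not prove it pitted the crypt. I will list the others as having no detectable dissolution on these particular agars.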